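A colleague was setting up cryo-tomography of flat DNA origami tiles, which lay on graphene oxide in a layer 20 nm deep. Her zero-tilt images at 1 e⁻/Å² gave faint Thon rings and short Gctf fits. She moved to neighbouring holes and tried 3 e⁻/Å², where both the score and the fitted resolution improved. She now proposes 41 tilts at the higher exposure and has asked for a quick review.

Her reading is sound, and she should collect as proposed.

The time to doubt this remedy is when the specimen is a slab of cell a couple of hundred nanometres deep. In such lamellae, added exposure tends to buy a more confident fit that ends at much the same resolution. The probable cause is the range of defocus through the slab, which smears the outer rings, and the change to try is thinner milling.

Her whole specimen is only 20 nm deep. Its upper and lower surfaces produce practically the same rings at the resolutions relevant here, so that smearing is negligible. Faint rings from so little material at such a low exposure point to shot noise, which more electrons reduce. She also looked at the fitted resolution as well as the score, so her conclusion rests on the right quantity.

The scheme totals 41 × 3 = 123 e⁻/Å², an ordinary budget, and covers ±60° in 3° steps. She can keep her fitting settings, inspect the first series as she normally would, and run the remaining positions.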